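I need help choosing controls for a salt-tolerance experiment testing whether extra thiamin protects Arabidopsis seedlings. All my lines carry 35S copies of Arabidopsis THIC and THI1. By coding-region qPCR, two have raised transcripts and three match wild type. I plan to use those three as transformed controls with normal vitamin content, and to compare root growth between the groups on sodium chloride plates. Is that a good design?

Grouping lines by total transcript is customary, but here it could put thiamin-rich plants among your controls and hide a real effect. With both transgenes present, totals can remain normal while free thiamin increases more than tenfold. Native expression seems to fall in compensation, both for riboswitch-controlled THIC and for THI1, which lacks that switch. This explanation has limited support, and native-only untranslated-region primers would test it.

Reclassify the lines before adding salt. Harvest RNA and metabolites from shared plates at one hour. Assay a construct-specific part of each transcript, verify that wild type is negative, and calibrate to a weak confirmed overexpressor. Measure thiamin, its monophosphate, and its pyrophosphate individually by LC–MS/MS. Their molar sum is total B1 and should match thiamin in a phosphatase-treated half of the extract.

Accept a line as a nonexpressing control only if it lacks transgene transcripts and has wild-type metabolites. Otherwise, use null segregants and wild type. Then relate root growth, with and without salt, to measured free thiamin and total B1 separately.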